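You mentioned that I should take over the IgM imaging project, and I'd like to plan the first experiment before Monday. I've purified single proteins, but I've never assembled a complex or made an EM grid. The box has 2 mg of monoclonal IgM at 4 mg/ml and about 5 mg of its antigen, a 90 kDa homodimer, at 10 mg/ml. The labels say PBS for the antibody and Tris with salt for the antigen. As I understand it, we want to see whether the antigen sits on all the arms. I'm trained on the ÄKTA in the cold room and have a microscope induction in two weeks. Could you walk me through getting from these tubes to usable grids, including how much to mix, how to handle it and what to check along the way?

Use negative stain and excess antigen, because dimers can crosslink IgM. Practise first, then prepare fresh complex for your induction.

1. Equilibrate a Superose 6 Increase 10/300 in 20 mM HEPES pH 7.5, 150 mM NaCl, since phosphate precipitates uranyl stain. Run each protein alone.
2. Add 25 µl IgM to 50 µl antigen, roughly five dimers per site, assuming pentamers. Leave 30 minutes on ice. If cloudy, warm it to room temperature before spinning, since some multivalent complexes precipitate only when cold. If it clears, keep the spin, column and fractions at room temperature. Otherwise, retry more dilute with more antigen.
3. Spin, inject and check the IgM peak for antigen by SDS-PAGE, avoiding the void.
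4. With training in uranyl handling, apply 3 µl at 0.02 mg/ml to glow-discharged carbon grids for a minute. Blot, wash twice with water, stain with 2% uranyl acetate, blot and dry.
5. Compare with IgM alone. Bare arms may reflect dissociation, so also try unfractionated mixture.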